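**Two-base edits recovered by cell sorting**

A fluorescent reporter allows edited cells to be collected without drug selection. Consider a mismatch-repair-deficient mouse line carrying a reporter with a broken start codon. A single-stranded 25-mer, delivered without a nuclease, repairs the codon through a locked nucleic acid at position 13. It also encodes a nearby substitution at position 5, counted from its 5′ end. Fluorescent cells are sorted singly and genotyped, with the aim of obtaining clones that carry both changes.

Fluorescence confirms only the central edit. The annealed oligo's 5′ arm is apparently clipped by an endonuclease, usually discarding the outer substitution. Make the three linkages immediately 3′ of that substitution phosphorothioate: 5–6, 6–7 and 7–8. Retention can then rise from roughly a tenth to roughly nine tenths. Position is critical. A terminal block cannot stop an internal cut, and a block further inward rescues only about half, probably because bonds beside the substitution remain exposed. Evidence comes from a single reporter locus, so genotype sorted clones from protected and plain oligos together.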